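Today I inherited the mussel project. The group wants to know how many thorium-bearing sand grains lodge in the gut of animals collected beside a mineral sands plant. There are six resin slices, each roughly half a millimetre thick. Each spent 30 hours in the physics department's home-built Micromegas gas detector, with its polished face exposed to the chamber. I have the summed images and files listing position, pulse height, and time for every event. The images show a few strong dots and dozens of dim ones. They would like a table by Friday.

A quick tally could credit these mussels with grains that do not exist. Under high voltage in gas, dust and surface air pockets can light up, probably through discharge, and my slices are well above the roughly 100 µm below which pockets mostly stop mattering. Pulse heights won't sort them reliably. Shifting a slice won't settle it either, because its pockets will move too. I need the event times.

First, I'll split each run into 25 bins of 72 minutes and plot the fraction of every dot's counts per bin, strong dots included. I must keep the opening hours, since a pocket typically climbs for about 4–10 hours and then looks as steady as a grain. Dust and electronic faults tend to fade, and either kind of artifact may jump about. Thorium minerals should stay flat. A short-lived nuclide would fall exponentially with its half-life.

That rise time comes from a different instrument, so I'll run an equally thick, bubbly resin blank to see how ours behaves.

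Next, I'll allow for noise with χ² = Σ(n − m)²/m, taking n as each bin's raw count and m as the mean. I'll merge bins until m exceeds five and use one fewer degree of freedom than I have bins. A sparse trace that looks flat stays undecided.

Then I'll lay the images over electron micrographs. A climbing signal on a bubble or pit is very probably false. For doubtful cases I can polish below 100 µm, blow off the dust, and rerun, at the cost of some real grains. Steady dots go for elemental mapping, although X-ray fluorescence may miss grains that the detector sees.

Friday's table will list thickness, steady sources, probable artifacts, and unresolved dots. I'll note that alphas reveal only grains near the surface.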